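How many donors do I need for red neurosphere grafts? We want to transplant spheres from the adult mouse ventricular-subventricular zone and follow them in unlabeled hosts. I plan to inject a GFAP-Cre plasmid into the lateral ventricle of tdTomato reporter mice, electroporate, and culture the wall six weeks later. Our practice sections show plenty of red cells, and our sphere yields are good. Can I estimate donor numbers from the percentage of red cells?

Switch your donors to GFAP-CreERT2 reporter mice and induce with tamoxifen, accepting that deeper astrocytes also recombine. Adult ventricular electroporation mostly labels the ependymal layer and essentially misses the sphere-forming lineage, even with a GFAP promoter and weeks of waiting. Your red cells would make a few neurons in vivo, but only transient clusters of 5-10 cells in culture, leaving virtually nothing red to graft. Pilot about three induced mice and measure p, the red fraction of full-sized spheres. Donors needed equals red spheres wanted divided by (p × spheres per mouse).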